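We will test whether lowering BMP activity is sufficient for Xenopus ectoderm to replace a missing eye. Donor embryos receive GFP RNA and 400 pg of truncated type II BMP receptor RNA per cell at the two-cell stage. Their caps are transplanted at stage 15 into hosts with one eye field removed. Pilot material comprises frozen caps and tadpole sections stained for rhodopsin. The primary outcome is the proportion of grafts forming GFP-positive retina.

Dose selection will precede graft scoring. At 400 pg, the receptor may substantially inhibit Activin/Nodal–Smad2 despite incomplete BMP blockade. Because the combination promotes retina, simply comparing injected and control grafts could overstate BMP's role.

Three clutches will receive 0, 25, 50, 100, 200 or 400 pg per cell. Stage 15 lysates, prepared with phosphatase inhibitors and loaded at 50 µg, will be probed for phosphorylated and total Smad2 and Smad1/5/8. Caps given 100 µM SB431542 will show whether Smad2 inhibition is detectable. Residual activity will equal each phospho-Smad/loading ratio divided by its sibling control's, provided totals are stable.

Any dose lowering phospho-Smad2 beyond control variation will be excluded, and the remaining dose that inhibits BMP most will advance. If all are excluded, we will evaluate 10–20 µM dorsomorphin identically or limit our claim to dual inhibition.

Retina frequency will then be compared among control, BMP inhibitor, SB431542 and combination grafts. Reports are not uniform, so this also checks the benefit of dual blockade in our hands. Extension beyond frog caps will require arms with and without SB431542, because sustained dual treatment can suppress eye-field genes in adherent human embryonic stem cells.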